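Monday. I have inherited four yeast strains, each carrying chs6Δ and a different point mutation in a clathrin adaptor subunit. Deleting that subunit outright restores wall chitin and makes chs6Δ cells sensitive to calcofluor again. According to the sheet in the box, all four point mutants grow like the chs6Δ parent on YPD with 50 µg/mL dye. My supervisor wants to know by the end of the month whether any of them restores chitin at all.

Point mutations may act only slightly, and those plates can miss a slight gain. I am tempted to double the dye, but YPD at 100 µg/mL can inhibit a trafficking mutant whose chitin hasn't risen. I would be unable to interpret a hit.

So I'll keep 50 µg/mL and switch to synthetic complete agar, on which yeast reportedly make more chitin. The dye precipitates there without buffer. Each liter therefore gets 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, after cooling and before the dye.

This advice rests on few mutants in one background, so I need a pilot. I want the lowest dose that distinguishes weakly restored chs6Δ apl6Δ from chs6Δ while leaving chs6Δ apl1Δ, my nonspecific control, unharmed.

Then I'll spot tenfold dilutions with and without dye, including wild type and the full deletion, and read them after two and three days at 30°C. Any allele repeatedly inhibited more than the parent goes on to a chitin assay, as does any doubtful negative. Only increased chitin will count as restoration.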